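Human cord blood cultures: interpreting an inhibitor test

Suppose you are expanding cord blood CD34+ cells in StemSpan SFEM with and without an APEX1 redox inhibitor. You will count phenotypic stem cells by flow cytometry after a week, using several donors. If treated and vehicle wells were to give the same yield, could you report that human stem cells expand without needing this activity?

Check the result in albumin-free medium before reporting that. In mouse marrow cultures, these inhibitors approximately halve phenotypic stem cell yield in polyvinyl alcohol (PVA) medium, while SFEM shows no detectable defect even with extra drug. The same masking has not been established in human cells, and a small parallel culture is the way to find out whether it affects yours.

1. Prepare SFEM and an albumin-free medium that supports human cells, such as a PVA formulation designed for them. The vehicle cultures must grow well enough for a loss to be visible.

2. Split each cord's cells four ways, into vehicle and inhibitor in each medium. Match the starting cell numbers and solvent concentration, so that each donor serves as its own control.

3. Titrate the inhibitor, watching viability. The mouse doses, 5 µM E3330 or 2 µM APX2009, are only starting points here. Aim for an effect with minimal toxicity.

4. Feed on a fixed schedule and include the inhibitor in the replacement medium, so that exposure continues throughout.

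5. On days 3 and 7, stain with your usual human stem cell panel and obtain absolute counts. Stem cells can make up a larger share of a culture while becoming fewer.

6. For each cord and medium, calculate R = inhibitor count / vehicle count. Then test across cords whether log(R in albumin-free medium) − log(R in SFEM) differs from zero. A value below zero indicates stronger inhibition without albumin, although it does not identify albumin as the cause.

7. Act on the outcome. If yield falls only in the albumin-free medium, confirm with the second inhibitor, continue the work in that medium and do not call the activity dispensable. If yield holds in both across the tolerated doses, report that inhibition caused no detectable expansion defect in either medium.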